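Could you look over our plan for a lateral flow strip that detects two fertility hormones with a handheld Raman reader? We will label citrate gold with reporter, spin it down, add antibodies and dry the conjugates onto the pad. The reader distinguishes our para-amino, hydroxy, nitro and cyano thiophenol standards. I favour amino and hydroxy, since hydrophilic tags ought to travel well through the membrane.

Use nitro and cyano. Your gold must first stay dispersed until antibody is added, and that depends on the charge left after thiol displaces citrate. Retained charge tracks the substituent's Hammett constant, σp, rather than its hydrophilicity. Amino (−0.66) and hydroxy (−0.37) donate electrons and will probably precipitate the colloid. Nitro (0.78) and cyano (0.66) withdraw electrons, preserve charge and give separate bands at 1336 and 2225 cm⁻¹. This ranking is only a guide, so before making strips, confirm that the washed tags stay red and absorb like identically handled uncoated gold.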